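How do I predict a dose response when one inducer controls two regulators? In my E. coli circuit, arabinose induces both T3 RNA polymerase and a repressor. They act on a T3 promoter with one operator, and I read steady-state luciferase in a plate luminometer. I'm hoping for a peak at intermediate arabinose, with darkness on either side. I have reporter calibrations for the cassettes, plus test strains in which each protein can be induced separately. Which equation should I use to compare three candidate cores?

Expect the high-arabinose side to stay lit, and possibly to climb again. T7-family promoters, which include T3, have a residual output that tracks polymerase even under saturating repressor. Plain competition, with or without a constant baseline, misses that rebound.

Calculate light as β + αx^m/[1 + x^m + (R/K_R)^n] + δx. At each arabinose dose, insert the calibrated repressor R and x = T/K_A, where T is polymerase and K_A is the core's activation constant.

Get the parameters from your test strains:

1. Omit polymerase to detect host transcription, and add any to background β.
2. Vary polymerase alone on one core to fit α, β, K_A and m. Don't borrow T7 values.
3. Hold polymerase fairly high and raise repressor until light plateaus while R is still increasing. This yields K_R, n and δ = (floor − β)/x.
4. Find the other two K_A values without repressor at subsaturating polymerase.

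The δx term is empirical, so check that fully repressed light minus β scales with x for another core and polymerase dose. Weaker cores should give the darker tail.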